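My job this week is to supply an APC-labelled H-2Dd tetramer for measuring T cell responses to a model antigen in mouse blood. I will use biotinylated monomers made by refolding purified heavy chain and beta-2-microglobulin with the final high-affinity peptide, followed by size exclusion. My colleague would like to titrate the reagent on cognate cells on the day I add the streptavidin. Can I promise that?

H-2Dd on a same-day schedule makes me stop and ask how the peptide gets into the groove. The troublesome route starts with empty tetramers held by TAPBPR. There, an hour with high-affinity peptide leaves chaperone attached however thoroughly one washes, and the reagent stains more weakly. Those preparations need overnight loading, washing and a gel to confirm that the TAPBPR band has gone.

My monomers, though, were folded around the peptide we want. The groove is already filled, and TAPBPR was never added. An overnight peptide incubation would have nothing to accomplish, and looking for a chaperone band would tell me nothing about this batch.

So I'll follow our ordinary assembly procedure, adding the labelled streptavidin in portions and keeping the tube cold and dark. My colleague can titrate it on the cognate cells with an irrelevant-peptide tetramer as the negative control, as for any new lot, and choose the working concentration from that curve.

I'll promise the tetramer for the same day.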